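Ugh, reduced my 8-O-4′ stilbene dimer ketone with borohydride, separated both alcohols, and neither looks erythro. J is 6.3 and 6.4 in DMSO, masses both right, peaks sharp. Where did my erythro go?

Your erythro is almost certainly in one of those two vials. The rule that erythro has a small coupling and threo a large one fails for these dimers in DMSO, where both give just over 6 Hz, probably because rotation averages the coupling. ROESY won't separate them there either, nor will etherifying the alcohol restore the gap. Use carbon shifts, then check in acetone-d6.

1. Overlay the spectra you already have. Diastereomers should differ at H-7′, H-8′ or their carbons. If they look identical, co-inject them on HPLC to check that you really have two compounds.

2. Record carbon spectra of both in DMSO-d6 under identical conditions, locating C-7′ and C-8′ by HSQC and HMBC. Provisionally assign threo to the one with both carbons further downfield, typically by 0.5 to 1 ppm. Compare with close literature analogues only in the same solvent, since solvent shifts can reverse the assignment.

3. Rerun both in acetone-d6. To recover them, dilute with water, extract into ethyl acetate, wash several times with water and dry thoroughly. Expect the threo coupling to be larger by only about 1 Hz. Read the splitting from H-8′, or add a drop of D2O, since H-7′ can also couple to the hydroxyl by 4 to 5 Hz. The differences are small, so keep the assignment tentative unless carbons and couplings agree.

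4. If they don't, try CD3CN or dry, acid-free CDCl3. In chloroform, expect roughly 3 to 5 Hz for erythro and 7 to 8 Hz for threo. Those ranges come mainly from lignin models and neolignans, so with your extra aryl group, trust a clear difference within the pair more than the exact values. If free phenols make them insoluble, methylate the phenols on about 1 mg of each with methyl iodide and potassium carbonate in acetone, then return to CDCl3.

If it remains ambiguous, calculate shifts for both diastereomers and apply DP4+, or grow a crystal of either alcohol or its ester, which settles both. Don't assign them from the product ratio or elution order, as either can reverse with substitution and conditions. Two separable alcohols of the right mass are just what the reduction should give, so there's no reason to redo it.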